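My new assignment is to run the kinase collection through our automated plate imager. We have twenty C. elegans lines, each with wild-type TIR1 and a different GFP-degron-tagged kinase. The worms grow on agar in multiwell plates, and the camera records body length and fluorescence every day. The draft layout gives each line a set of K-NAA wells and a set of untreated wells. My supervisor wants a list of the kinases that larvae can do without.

Since the product is a list of negatives, I need to think about what could make one false. The layout uses a single auxin, yet a line that matures on K-NAA might stall on IAA. Better fluorescence curves won't warn me, because GFP clearance doesn't predict the stronger phenotype. Switching everything to IAA won't solve it either, as neither compound always wins.

I will redraw the layout so that each line, plus the TIR1-only parent, gets separate wells of 4 mM IAA, matched ethanol, 4 mM K-NAA and plain agar. If space runs short, I can start with K-NAA and rerun every weak or negative line on IAA. The frequency of disagreement isn't known, so I can't skip any.

I want at least 100 synchronized worms per condition, tracked through day four. I'll check stages and gonads by microscope, along with GFP in several tissues after at least two hours.

A kinase makes my list only if it is depleted and development stays normal on both auxins. Any entry that we plan to build on also gets checked with a null allele.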